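Dear Student,

An antibody fragment holds its target with just one arm. When such fragments are bound to influenza vaccine protein and purified for microscopy, those preferring an older strain possibly drop off, leaving boosted sites off the map.

Heart cultures can suffer a comparable loss. The protease used to harvest cells probably also removes the dish's adhesive coating, which serum-free medium cannot replace, so productive tissue looks exhausted. Each procedure seems to take away something that nobody meant to remove.

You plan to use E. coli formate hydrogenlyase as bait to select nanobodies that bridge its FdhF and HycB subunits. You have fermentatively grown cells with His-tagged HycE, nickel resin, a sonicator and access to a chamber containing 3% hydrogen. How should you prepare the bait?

Your target exists only while two parts stay together through extraction and washing, and such handling sheds the weakest partner first. FdhF is your one-armed fragment, or your coating. Without it, the selection would fail and you might blame the library. A dish can be recoated, but I wouldn't assume that FdhF can simply be added back.

Experience with this enzyme supplies the remedy. Purification under hydrogen protects hydrogenase activity yet loses nearly all FdhF, for reasons still unproven. Air harms the nickel-iron site but keeps some FdhF attached. Work in air from lysis onward, extract membranes with 0.5% LMNG for an hour, and use 0.005% for nickel capture and gel filtration. Take the earlier of the two main species, pool fractions containing both the 80 kDa band and the Hyc subunits, and confirm FdhF by mass spectrometry before selecting.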